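A surface meant only to hold a sample can gather molecules from it, because many slight attractions add up. The dye pyranine, for example, releases protons more slowly inside neutral lipid vesicles than in open water, probably because it associates with the membrane. Anyone treating the vesicle as a simple bag assumes the wrong rate.

Similarly, in tiny metal wells used to watch single molecules bind, fluorescent protein sticks to the walls and creates false events. True binding also dims a dye on the anchored partner, so requiring both signals separates the two populations.

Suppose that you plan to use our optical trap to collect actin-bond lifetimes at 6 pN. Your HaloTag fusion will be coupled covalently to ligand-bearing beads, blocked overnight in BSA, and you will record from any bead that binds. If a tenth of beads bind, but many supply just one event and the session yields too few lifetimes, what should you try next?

Before adding protein, consider that the whole bead surface meets your sample, and not just the coupling sites. Molecules lodged in unintended places still give signals, with different behaviour. Your BSA layer is the vesicle membrane or well wall, and protein resting on it would overstate your supply of useful beads and might shorten your lifetimes. You have no second colour to identify it, so you must rely on repetition.

Even thorough blocking and covalent coupling can leave beads that bind once, probably because load removes adsorbed protein. Bring us ligand-free beads that have been blocked, exposed to your full fusion and washed alongside the real ones. Require two separate loaded events for activity, allowing three minutes of filament contact if good beads give two events a minute. Improve washing if ligand-free beads pass. Then adjust the protein until about a tenth of all beads bind repeatedly, and collect lifetimes only from those that always release in one step.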